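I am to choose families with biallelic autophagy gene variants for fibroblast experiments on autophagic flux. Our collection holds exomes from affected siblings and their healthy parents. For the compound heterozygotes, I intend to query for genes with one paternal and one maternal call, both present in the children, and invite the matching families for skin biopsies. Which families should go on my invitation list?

My query would exclude an eligible family whenever a parent's allele went uncalled, however good the children's calls were. Such a gap might come from an adjacent single-base run or from sparse reads in that parent. So I'll first pull autophagy genes with at least two rare heterozygous variants common to the siblings, and only then trace inheritance. Where neither parent has a call, I can look for the allele in their reads before ruling anyone out. I'll invite families from this broader list once Sanger sequencing shows one variant from each parent.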